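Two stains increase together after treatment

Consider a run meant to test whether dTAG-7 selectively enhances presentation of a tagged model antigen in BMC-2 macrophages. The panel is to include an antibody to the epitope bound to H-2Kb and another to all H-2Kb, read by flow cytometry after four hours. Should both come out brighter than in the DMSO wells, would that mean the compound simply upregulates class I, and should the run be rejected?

Explanation: This pattern is expected from a specific response. Breakdown of the antigen in these macrophages increases overall surface H-2Kb, possibly because peptide is normally in short supply. H-2Kb therefore cannot serve as the negative control, and correcting for it reduces the apparent induction by however many fold it rose.

Action: Keep the data. Remove the background measured on stained antigen-free cells from the epitope readings, calculate 100 × (1 − DMSO/dTAG-7), and present overall H-2Kb beside that figure as an independent result. To test selectivity, repeat with an H-2Db stain, parental cells and an untagged-antigen line, each given drug and vehicle. Add a two-hour harvest to catch the maximum.

Decision: When class I increases in parental cells, search for a wider action of the compound. When both allotypes increase, but only in antigen-expressing cells, examine other peptides from the target or the consequences of its removal. When the increases are confined to the epitope and H-2Kb in the tagged line, with untagged antigen unaffected in amount and presentation, accept the run as selective enhancement.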